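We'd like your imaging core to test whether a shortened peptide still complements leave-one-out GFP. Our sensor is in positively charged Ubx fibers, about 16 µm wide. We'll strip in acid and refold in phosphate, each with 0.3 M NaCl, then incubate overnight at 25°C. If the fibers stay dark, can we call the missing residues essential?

That inference treats the material around the sensor as a bystander, yet solids can capture molecules through accumulated weak attractions. Agarose around microbes raises staining background, possibly by retaining dye, so active cells get missed. Your fiber may instead capture the sensor, making even a functional peptide score as negative.

Darkness would therefore tell you nothing about those residues. Emptied GFP appears to adhere to positive Ubx through the negative rim of its pocket, preventing rebinding. Use 1.0–1.25 M NaCl for both stripping and refolding, as 0.5 M won't restore sensing and 1.5 M leaves too much background. Send us fibers with shortened, full-length and no peptide, and interpret a negative only if the full-length control responds.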